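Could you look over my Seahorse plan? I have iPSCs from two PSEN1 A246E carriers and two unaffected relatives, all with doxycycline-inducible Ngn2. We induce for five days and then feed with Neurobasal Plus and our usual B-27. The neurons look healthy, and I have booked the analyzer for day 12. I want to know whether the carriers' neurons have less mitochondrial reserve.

Change the feed and add a day 20 booking. Your usual B-27 supplies vitamin E, glutathione, catalase and superoxide dismutase, which probably cushion mutant neurons enough to make their reserve look normal.

When doxycycline comes off on day 5, put all four lines into medium with 2% B-27 minus antioxidants, and replace it every three days. Make this your primary comparison. With Ngn2 alone, the deficit may take until day 20 to emerge, so a negative on day 12 settles nothing. Co-inducing miR-9/9* and miR-124 from a construct without Bcl-xL can bring it forward to day 12.

On both dates, subtract the rate after rotenone and antimycin A from the FCCP rate and from the last baseline rate. Divide corrected maximal by corrected basal respiration to get spare capacity. Count nuclei and stain for maturation markers to exclude cell loss or slower differentiation.

Results differ between labs, so check antioxidant dependence with sister wells in complete B-27. If the carriers fall short, describe it as vulnerability under reduced antioxidant support.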